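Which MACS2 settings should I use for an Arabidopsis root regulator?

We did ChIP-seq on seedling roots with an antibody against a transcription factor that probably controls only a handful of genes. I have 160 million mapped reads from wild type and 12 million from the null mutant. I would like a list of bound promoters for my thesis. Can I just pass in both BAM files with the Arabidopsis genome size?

Subsample the wild type first. With few sites and a thirteenfold depth gap, using every read can cost about half your peaks, because MACS2's internal scaling is not equivalent to drawing fewer reads.

Run `samtools view -b -s 1.09 wt.bam > sub1.bam` before removing duplicates. This keeps 9%, about 14 million reads. Repeat with 2.09 through 5.09 to change the seed, and call each subset against the mutant at q = 0.05. Call the whole library too. The evidence for this loss comes from one factor and an early MACS2, so check it yourself. If the whole library yields fewer peaks, don't base your list on it.

Next, test completeness. Estimate fragment length L by strand cross-correlation and recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. Run irreproducible discovery rate (IDR) analysis on every pair, keeping peaks that consistently pass 0.01. These should match the default subset calls. If they don't, try other depths until the list is stable.

Subsets share their library's artifacts, so confirm the promoters by ChIP-qPCR against the mutant.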